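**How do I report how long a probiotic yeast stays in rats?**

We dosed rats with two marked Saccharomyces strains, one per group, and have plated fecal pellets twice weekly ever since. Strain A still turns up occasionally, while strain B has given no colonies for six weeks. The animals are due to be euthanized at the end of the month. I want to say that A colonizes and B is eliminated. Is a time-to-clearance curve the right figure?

All your evidence about B comes from pellets, so your curve would show time to last detectable shedding. Fortunately, you still have the rats and can look inside.

Gut bacteria in mice can go undetected in feces for months while intestinal contents hold up to roughly a hundred times the fecal detection limit. That evidence is slim and may not extend to yeast, but you can check directly.

Keep both groups, negatives included, until the same day. Take a fresh pellet from each rat, then collect the contents of the proximal small intestine, ileum, cecum and colon without mixing them. Weigh, homogenize, dilute and spread each on your selective medium. Multiply colonies by the dilution factor and suspension volume, then divide by both plated volume and sample mass to get CFU/g. Repeat with one colony for the detection limit.

Plot loads and positive fractions for each region. If verified B colonies appear, report carriage without detectable shedding. If none do, write "undetected at these sites and limits." With pellets alone, B's final carriage remains unknown.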